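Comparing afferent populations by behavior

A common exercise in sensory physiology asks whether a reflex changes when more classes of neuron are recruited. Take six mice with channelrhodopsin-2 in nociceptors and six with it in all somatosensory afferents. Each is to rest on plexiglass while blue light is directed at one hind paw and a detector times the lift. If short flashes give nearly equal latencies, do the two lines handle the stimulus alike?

Flashes cannot establish that. When light rises slowly, nociceptor-targeted mice withdraw early and consistently, but an all-afferent mouse responds promptly on some trials and much later on others. An average conceals this pattern. Alongside the pulse series, therefore, give each animal seven 15 s ramps from a mounted, programmable source, ending the light at withdrawal. For each waveform, calculate every mouse's median latency and its coefficient of variation, the standard deviation divided by the mean. Compare the lines on both quantities, counting six independent observations per line.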